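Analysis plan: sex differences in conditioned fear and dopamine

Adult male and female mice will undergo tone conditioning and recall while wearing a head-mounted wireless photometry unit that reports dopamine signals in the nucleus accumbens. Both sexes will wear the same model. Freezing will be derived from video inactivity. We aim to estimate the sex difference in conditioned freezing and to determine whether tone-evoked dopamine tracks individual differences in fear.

Both aims require that freezing be distinguishable from rest. With a wireless electrophysiology transmitter, even adult males can prop the device on the floor or wall, nose lowered or head tilted, and inactivity scoring then counts both states. Our unit may or may not do this. If weight is responsible, the smaller females could be affected more, mimicking a sex difference in fear.

Before enrollment, four implanted, unconditioned mice of each sex will be filmed from the side in the chamber for full sessions with and without the unit, in counterbalanced order. We will compare immobile time and propping time. Propping or added immobility will prompt an attempt at lighter or supported hardware, accepted only if repeat filming shows that it helps enough.

If both sexes show normal posture and similar mobility with and without the unit, we will model freezing against sex, dopamine and their interaction.

Persistent ambiguity in either sex will mean dropping the individual correlations and bout-aligned analyses. In that event, without assuming equal learning across cohorts, we will compare tone-minus-baseline dopamine between the recorded sexes and compare freezing in a separate, identically trained cohort without units.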